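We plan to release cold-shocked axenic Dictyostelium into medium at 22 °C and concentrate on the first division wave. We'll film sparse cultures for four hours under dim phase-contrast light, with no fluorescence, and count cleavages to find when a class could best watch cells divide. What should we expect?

Light damage is the usual fear in filming, but dim transmitted light should be harmless over four hours.

You are, though, relying on the cycle straight after an imposed arrest. That can mislead when recovering cells stand in for normal ones, or when a visible event is used to date the molecular preparations for it. In Dictyostelium, the first wave poorly reproduces normal mitosis and S-phase (M/S) expression, probably because of the cold, and transcripts peak before cleavage. Anyone defining M/S genes should therefore compare 5–7 hours with 3 hours.

Both difficulties require an inference from cleavage to something else, and you are making none. You want to know when these chilled cells visibly divide, which is exactly what you'll count. Expect most to do so within 2–3 hours of release, and film the first wave as planned.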